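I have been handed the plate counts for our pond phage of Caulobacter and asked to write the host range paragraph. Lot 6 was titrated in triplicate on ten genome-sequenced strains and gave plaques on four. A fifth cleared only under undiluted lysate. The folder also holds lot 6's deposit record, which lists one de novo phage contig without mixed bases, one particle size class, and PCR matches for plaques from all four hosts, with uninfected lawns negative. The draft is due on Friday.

Can I put the phage's name on these results? That would be premature if repeated plaque picking were the only evidence of purity. An unrelated phage can remain after several rounds, and the table would then include every strain that either one infects.

Here, though, the deposit record is for lot 6, the same lot that went onto the plates. It shows one genome and one kind of particle, and it ties the plaques on each host to that genome. That settles the question as well as routine work can. I have no reason to order more sequencing or microscopy, and no second particle to match to a tape measure gene. I will do the ordinary analysis.

1. For each strain and replicate, I will choose a dilution with well-separated, countable plaques.

2. I will calculate the titer as plaques divided by the volume plated in mL, multiplied by the reciprocal of the dilution.

3. I will divide each titer by the titer on the isolation host from the same replicate. This gives the efficiency of plating, which I will report as a geometric mean with the range of the three values.

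4. I will describe the fifth strain as showing clearing at high concentration without individual plaques. That does not demonstrate replication, so I will leave it out of the host count.

5. For the five remaining strains, I will report that no plaques were detected. The detection limit will be the efficiency that one plaque at the most concentrated plating would have represented.

6. I will give the medium, temperature and incubation time, and cite the lot number and deposit record.

The paragraph can say plainly that this phage infected four of the ten strains under our conditions. No test excludes every trace contaminant, but nothing here calls for delaying the draft.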